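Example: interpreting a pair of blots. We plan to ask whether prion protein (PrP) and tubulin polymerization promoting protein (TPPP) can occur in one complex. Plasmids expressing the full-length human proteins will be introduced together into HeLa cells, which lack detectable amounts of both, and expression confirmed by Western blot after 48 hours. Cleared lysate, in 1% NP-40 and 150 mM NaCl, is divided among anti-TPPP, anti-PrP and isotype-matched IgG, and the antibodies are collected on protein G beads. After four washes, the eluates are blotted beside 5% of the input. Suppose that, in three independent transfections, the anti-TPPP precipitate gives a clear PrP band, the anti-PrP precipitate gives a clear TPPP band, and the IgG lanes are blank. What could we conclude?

A misleading result would need a route into both specific precipitates that spares the IgG lanes. General stickiness of overexpressed proteins is a poor candidate, because the control contains the same lysate, beads and antibody isotype. Background sufficient to explain clear bands should appear there too. Cross-reaction through the antigen-binding sites would escape that control, but each antibody would have to capture the other, unrelated protein. That double coincidence is unlikely, and singly transfected cells would readily exclude it.

Antibody light chain also deserves a thought, since it runs near 25 kDa, close to TPPP and unglycosylated PrP. However, if the secondary antibody were detecting eluted light chain, equal amounts of species- and isotype-matched IgG should give a similar band. The blank lanes argue against this.

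The step these controls cannot see is lysis. Mature PrP is mostly GPI-anchored on the cell surface or facing the lumen of the secretory pathway, whereas TPPP is cytosolic. Detergent removes the membrane between them, so abundant proteins could first meet in the tube and still precipitate reciprocally in every transfection. This is quite plausible, although overexpression can also produce a small cytosolic pool of PrP. It would undermine a claim that they meet in living cells, which would require an intact-cell assay and a comparison with mixed lysates from separately transfected cells. It does not undermine the stated question of whether they can join one complex.

The blots would therefore support the conclusion that overexpressed human PrP and TPPP can occur in one complex in HeLa lysate, stable enough to survive four washes. They would leave open whether the contact is direct or bridged, whether it formed before lysis, and whether it occurs at endogenous levels.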